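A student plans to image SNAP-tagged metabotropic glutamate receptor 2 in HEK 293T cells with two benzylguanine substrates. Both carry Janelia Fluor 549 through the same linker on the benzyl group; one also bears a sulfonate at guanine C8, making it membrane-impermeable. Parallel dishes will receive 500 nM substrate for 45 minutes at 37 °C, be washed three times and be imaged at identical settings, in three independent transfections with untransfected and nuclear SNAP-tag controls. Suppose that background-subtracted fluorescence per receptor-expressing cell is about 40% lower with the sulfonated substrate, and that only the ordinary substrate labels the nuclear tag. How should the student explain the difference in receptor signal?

The important detail is that the sulfonate sits on the guanine. SNAP-tag reacts by transferring the benzyl group, with its linker and dye, to an active-site cysteine, and guanine is released as the leaving group. One might wonder whether a nearby charge makes the dye dimmer, since sulfonation can change a fluorophore's behaviour. That would require the sulfonate to remain on the labelled protein, but here it departs with the guanine and is washed away. Both substrates leave exactly the same covalent adduct, so a receptor in a given environment is equally bright whichever one labelled it.

The lower signal therefore reflects fewer labelled receptors. At typical SNAP-tag reaction rates, 500 nM substrate labels accessible tags within minutes, so 45 minutes should bring surface labelling close to completion in both dishes. What differs is access, as the nuclear control confirms. The ordinary substrate crosses membranes and also labels receptors in the endoplasmic reticulum, Golgi and endosomes. The sulfonated substrate labels only those exposed at the surface during the incubation.

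The student should attribute the difference to an intracellular receptor pool that the impermeable substrate cannot reach. Roughly 60% of the labellable receptor was accessible at the surface and roughly 40% remained inside. The images should accordingly show mainly a membrane outline with the sulfonated substrate, and that outline plus internal fluorescence with the ordinary one.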